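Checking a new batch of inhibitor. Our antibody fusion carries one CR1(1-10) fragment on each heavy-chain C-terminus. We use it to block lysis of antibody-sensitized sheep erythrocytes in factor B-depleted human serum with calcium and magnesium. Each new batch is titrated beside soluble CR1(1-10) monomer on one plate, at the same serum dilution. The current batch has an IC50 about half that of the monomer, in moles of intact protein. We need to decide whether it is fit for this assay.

These curves arise when antibody on the cells triggers the classical pathway and CR1 inhibits the resulting convertases, which are built on C4b.

1. Identify the pathway being measured. In alternative-pathway assays, two tethered CR1 units can be about 6 to 12 times as potent as the monomer, probably because they engage neighboring C3b molecules. A twofold result there would suggest damage. This serum lacks factor B, so alternative-pathway convertases cannot form, and the usual expectation of two units giving twice the potency applies.
2. Confirm that both curves reach both plateaus, because incomplete curves give unreliable IC50 values.
3. Calculate R = IC50(monomer) / IC50(fusion). Here R is about 2, so each CR1 unit performs about as well as a free one.
4. Compare R with the batch history. Without one, use about 1-3, a provisional range that allows for assay noise.
5. Accept the batch for this assay and record the result as classical-pathway potency, since that is what was tested.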